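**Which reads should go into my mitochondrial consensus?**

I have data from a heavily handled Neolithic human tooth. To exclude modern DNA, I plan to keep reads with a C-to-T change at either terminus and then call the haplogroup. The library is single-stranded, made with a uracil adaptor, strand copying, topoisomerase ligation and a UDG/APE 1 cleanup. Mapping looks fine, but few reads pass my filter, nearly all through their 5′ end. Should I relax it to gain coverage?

Keep the filter and rebuild the library. Relaxing it would admit modern DNA, and your shortage probably began at the bench.

The cleanup targets uracil in adaptor dimers, but your filter depends on uracil in the tooth DNA. In this preparation, the copy is unfinished at digestion, so copying offers no assurance of protection. The 3′ signal can disappear although mapping and 5′ damage seem healthy. Software cannot restore it.

Return to the same extract with an HPLC-purified, 5′-phosphorylated first adaptor whose uracil is replaced by the abasic analogue dSpacer, and drop the two enzymes. After ligation, Taq copying, second adaptor attachment and purification, give the PCR mix five minutes at 72°C before denaturing. Use a polymerase that reads through uracil. A blank and a dilution series will show whether dimer suppression holds, as it weakens at very low input.

This effect is not widely documented, so compare the old and new damage plots. Once C-to-T rises at both termini, apply your filter, build the consensus and call the haplogroup.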